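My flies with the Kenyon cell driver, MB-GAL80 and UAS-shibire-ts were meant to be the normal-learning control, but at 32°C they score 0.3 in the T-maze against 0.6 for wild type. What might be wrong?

My first suspect is that MB-GAL80 isn't fully suppressing the driver, leaving enough shibire in some Kenyon cells to impair learning. GAL80 works by binding GAL4, so strongly driven cells may escape one copy, even if it silences other drivers well. Next is driver expression outside the mushroom body, which MB-GAL80 leaves alone and which could affect smell, shock sensing or walking. Heat or genetic background could also be responsible, especially if your wild-type score came from room temperature.

The quickest test is to run these flies, wild type, shibire alone and driver plus shibire side by side at about 23°C and 32°C. If wild type also drops, check the maze temperature, keep humidity around 70% and limit preheating to 15 to 30 minutes. If shibire alone is low, or your flies are poor at both temperatures, suspect leak or background. Rear them at 18 to 20°C and outcross for five or six generations.

If the defect needs both driver and heat, image the driver with MB-GAL80 and UAS-GFP beside siblings lacking GAL80, using anti-GFP to catch weak expression. Check the lobes as well as the cell bodies. Labelled Kenyon cells mean you should try a second GAL80 copy and image again, or use a weaker shibire insertion. If some brains are fully bright, GAL80 is segregating, so check the stock for balancers. A dark mushroom body with labelling elsewhere points to those other neurons, so test odour and shock avoidance at 32°C.

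In that case, your experimental defect can't yet be assigned wholly to Kenyon cells, and I'd repeat it with a split-GAL4 such as MB010B.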